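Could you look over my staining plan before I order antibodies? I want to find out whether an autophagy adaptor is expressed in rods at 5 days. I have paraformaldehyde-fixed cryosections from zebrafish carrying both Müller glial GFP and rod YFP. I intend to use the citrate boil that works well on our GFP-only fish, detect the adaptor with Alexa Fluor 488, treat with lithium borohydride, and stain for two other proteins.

Your rods carry YFP, whereas your protocol was worked out on GFP alone. Boiling can extinguish GFP while leaving YFP bright, even after borohydride, so your rods could look adaptor-positive at 488 with no adaptor in them.

Order a far-red secondary for the adaptor and stain it first. Keep 488 dyes out of all rounds for now, and let the remaining YFP show you the rods.

Results from other groups are inconsistent, so spend a few slides checking your fish. Photograph unstained double-transgenic sections before and after the exact treatments, at the exposure you plan to use, and compare them with equally treated siblings lacking both transgenes. Judge the rods themselves, since dark glia tell you only about GFP. Green becomes available only if the rods also reach background.

After bleaching, image again before reusing far-red, as Alexa Fluor 647 may fade incompletely. Include a double-transgenic section with the primary omitted. Conclude that rods express the adaptor only if their far-red labelling is absent from that control and the antibody is validated.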